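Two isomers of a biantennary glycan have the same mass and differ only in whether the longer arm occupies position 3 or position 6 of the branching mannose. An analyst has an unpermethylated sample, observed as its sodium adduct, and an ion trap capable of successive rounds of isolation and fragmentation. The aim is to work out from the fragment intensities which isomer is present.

Cross-ring losses from a sodiated glycan reflect both the linkage at its reducing sugar and the way the ion was made. To read the longer arm's linkage, we must therefore expose the branching mannose as a C ion and remove the shorter arm, noting the order.

Two linkages and two orders yield three patterns for the 60, 90 and 120 Da losses. A 1→6 linkage gives about 5:3.5:1 with the core removed last, and about 4:6:1 with the 3-arm removed last. A 1→3 linkage makes the middle loss at least five times either neighbor.

Dividing the 90 Da intensity by the 60 Da intensity gives about 0.7, about 1.5, or at least 5. Two of these exceed one, so the tallest peak cannot decide the linkage, and 1→3 requires fivefold dominance. A mixture could also give 1.5, so reverse the order: a longer 6-arm should fall to about 0.7 when the core leaves last.

These values rest on limited observations and cannot exclude a minor isomer. Confirm them locally with a known glycan.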